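On ice, one antibody latches onto the human cell-death protein BAK well enough to block it, yet seems useless against mouse BAK. It binds the mouse version more slowly, possibly because a loop must first move aside. Warm the incubation and it works.

Botanists have their own ice bucket in sucrose. Routine in Arabidopsis medium, it can mask the slowing of poppy growth by an immune stimulant, perhaps by paying for the plant's defences. Either way, a harmless habit becomes a handicap for the newcomer.

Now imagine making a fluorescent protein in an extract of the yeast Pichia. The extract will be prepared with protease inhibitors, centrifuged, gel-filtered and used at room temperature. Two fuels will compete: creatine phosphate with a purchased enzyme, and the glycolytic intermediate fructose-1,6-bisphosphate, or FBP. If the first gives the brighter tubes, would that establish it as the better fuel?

Again a single routine serves different contenders, and the one it fits worse will look weaker than it is. Gel filtration stands where the ice and sugar stood. It removes small molecules, probably including some that the extract needs to burn FBP, while the rival fuel arrives fully equipped. Brighter tubes would identify the better fuel only for filtered extract.

Before abandoning FBP, make the extract again without gel filtration or dialysis, and try both fuels at 20 mM. The evidence is slim, but in Pichia this shortcut can turn FBP from loser to roughly twofold winner. Topping up filtered extract with the cofactor NAD and phosphate seems not to achieve the same, and NAD can hurt unfiltered extract, so omit it unless it demonstrably helps.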